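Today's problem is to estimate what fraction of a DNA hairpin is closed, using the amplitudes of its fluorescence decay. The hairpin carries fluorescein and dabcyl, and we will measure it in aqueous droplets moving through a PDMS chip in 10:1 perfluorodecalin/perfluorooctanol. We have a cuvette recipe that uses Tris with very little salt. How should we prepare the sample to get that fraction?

First, bring the NaCl to 150 mM in every aqueous stream. You might expect the cuvette recipe to serve, since in a cuvette this hairpin decays identically at low salt and at 150 mM. But in droplets in this carrier, low salt distorts its decay, and you would build that distortion into your closed fraction. At 150 mM, droplets and cuvette agree. So make up 1 µM hairpin in 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2, and take your amplitudes from that sample.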